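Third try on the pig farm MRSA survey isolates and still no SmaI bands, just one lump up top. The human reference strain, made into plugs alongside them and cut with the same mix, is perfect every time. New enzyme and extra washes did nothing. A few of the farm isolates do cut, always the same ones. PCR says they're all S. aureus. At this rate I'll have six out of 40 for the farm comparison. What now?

Switch to Cfr9I. Your failures are almost certainly livestock-associated MRSA CC398, which is common in pigs and methylates its SmaI sites, so more washing or fresh SmaI won't help. Cfr9I recognises the same site but isn't blocked by that methylation. The six that cut probably belong to other lineages.

Your existing plugs should be fine. Equilibrate slices in the supplied Cfr9I buffer, digest with about 40 units at 37 °C for four hours or overnight, and use your usual run conditions. Try a few failures first, with the reference strain cut separately by each enzyme. Its two patterns should match, confirming that you can compare Cfr9I and SmaI profiles. Then run all 40 with Cfr9I.

Meanwhile, confirm the lineage with a CC398-specific PCR or spa typing, where t011, t034 and t108 are typical. If Cfr9I is hard to get, ApaI also cuts these strains, though it needs shorter pulses and the patterns won't be comparable with SmaI. If neither enzyme cuts, remake those plugs with fresh lysostaphin.

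Don't base the farm comparison on the six, since that would leave out what is probably the dominant lineage. CC398 isolates can also look alike on unconnected farms, so sequence representatives before taking a match as evidence of transmission.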